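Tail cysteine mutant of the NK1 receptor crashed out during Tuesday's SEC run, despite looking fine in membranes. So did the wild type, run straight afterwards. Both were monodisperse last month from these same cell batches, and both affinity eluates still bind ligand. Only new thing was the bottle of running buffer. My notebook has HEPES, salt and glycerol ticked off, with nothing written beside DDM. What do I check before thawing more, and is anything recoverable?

Your running buffer almost certainly had no DDM, which would strip the micelle from both receptors on the column. Shake a little in a tube beside some buffer known to contain DDM, which should give a lasting foam. Remake it regardless, with last month's DDM concentration and CHS if you normally use it, and check the pH.

Any remaining affinity eluate is your best material, and since both still bind, you may not need to thaw anything. Keep them on ice and run them soon. The precipitated receptor is very unlikely to refold. You can add DDM to any clear fractions and test binding, but I'd write off the pellet and void.

Clean the column first, because the missing protein is probably sitting on it. Wash with water, 0.5 M NaOH if the resin allows, and water again, changing the top filter if pressure remains high. Then equilibrate with two column volumes of fresh buffer, flushing the loop too.

Spin the wild type eluate hard and inject a small portion. If last month's peak returns, follow with the mutant. If it still aggregates, the eluate may have aged, so try a small fresh prep with new DDM stock before committing more cells.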